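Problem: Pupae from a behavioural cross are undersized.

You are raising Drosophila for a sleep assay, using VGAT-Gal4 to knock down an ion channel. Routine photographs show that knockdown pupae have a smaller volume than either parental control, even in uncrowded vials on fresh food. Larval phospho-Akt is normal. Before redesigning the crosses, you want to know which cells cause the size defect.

Most people would repeat the cross with Gad1-Gal4, but matching results can come from different neurons. The usual lines have distinct, only partly GABA-positive larval patterns, and VGAT-Gal4 also reaches the growth-regulating insulin-producing cells (IPCs), which Gad1-Gal4 misses. Normal phospho-Akt cannot clear them.

Instead, try Ilp2-Gal4 knockdown, then block VGAT-Gal4 in IPCs using Ilp2-LexA and LexAop-Gal80. Compare volumes with matched, same-sex controls. Complete recovery implicates IPCs, partial recovery suggests additional sites, and none points elsewhere. This combination is unproven, so first check that IPCs lose reporter expression.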